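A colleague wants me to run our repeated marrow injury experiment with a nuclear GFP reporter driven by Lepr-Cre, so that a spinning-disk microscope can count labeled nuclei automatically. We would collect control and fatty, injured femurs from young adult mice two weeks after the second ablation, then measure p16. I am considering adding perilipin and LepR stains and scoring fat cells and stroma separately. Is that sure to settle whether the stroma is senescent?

I should add both stains and split the counts, with an arrest or DNA damage marker alongside. Without the split, I would be counting adipocyte nuclei as stroma. Adipocytes inherit nuclear GFP just as they would any heritable reporter, and under these injury conditions they carry most of the p16 signal.

But no, it is not sure to settle the question. It shows which cells carry the marker, and does not establish functional senescence. A negative stromal result also leaves room for a p21-dominated state, or a senescence-like phase before conversion, although both are only possibilities.

My working order will be as follows.

1. I will cut 7 µm cryosections from both groups and stain for p16, perilipin and LepR, each at 1:200, in channels distinct from GFP.
2. I will let the software find nuclei, then assign them by hand to adipocytes or to LepR-positive stroma without perilipin. Osteoblasts inherit GFP as well, so bone cells stay out of the stromal count.
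3. Where a nucleus is pressed against a fat cell's rim, I will first try a z-stack. If that fails, I will record it as unassigned.
4. For each mouse, I will calculate the p16-positive fraction in each class. Most importantly, I will check whether the fraction among GFP cells remains above controls with adipocytes excluded.
5. On neighboring sections, I will score γH2AX using the same identity stains.
6. If my colleague also cares about function, I will plate fewer than 10^5 nucleated marrow cells per cm² and count colonies after 21–28 days. Stroma can lose regenerative capacity while showing little p16.

An increase that goes away with the adipocytes will be written up as adipocyte-associated, and a shared increase will be reported for each cell type. I will reserve the claim of stromal senescence for a rise that survives in the stromal class and is backed by γH2AX.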